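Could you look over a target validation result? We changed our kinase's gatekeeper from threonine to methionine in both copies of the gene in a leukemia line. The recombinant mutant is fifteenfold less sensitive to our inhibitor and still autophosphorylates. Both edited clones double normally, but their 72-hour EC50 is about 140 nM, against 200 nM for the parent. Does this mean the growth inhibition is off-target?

You can't tell yet. A gatekeeper mutant can lose half its activity while cells keep dividing, apparently by relying more on another kinase. If your inhibitor also hits that backup, the clones can become more sensitive.

First, compare equal amounts of mutant and wild-type enzyme on a separate substrate without drug. Autophosphorylation can survive the loss of substrate phosphorylation. If methionine weakens the enzyme, look for a resistant substitution with better activity.

Next, test your compound against coexpressed relatives, starting with those with small gatekeepers. Then plate the parent and both clones with your inhibitor, a selective inhibitor of the likely backup, an unrelated drug, and a second target inhibitor that spares the backup and that the mutant enzyme resists.

For each, estimate R = EC50(mutant)/EC50(parent), with confidence intervals from log ratios across independent experiments. Compensation is supported if R falls below one for your compound and the backup inhibitor only. That would show the test is confounded without proving on-target action. This explanation rests on thin evidence, so check whether restoring full kinase activity removes the extra sensitivity.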